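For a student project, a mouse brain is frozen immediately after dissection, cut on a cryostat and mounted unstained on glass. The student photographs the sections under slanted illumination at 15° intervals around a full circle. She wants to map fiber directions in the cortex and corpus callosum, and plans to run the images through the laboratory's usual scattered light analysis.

Question 1: When does routine preparation hide gray matter orientations?

They fade into noise when paraffin sections are dewaxed in xylene, which is why those are best scanned in wax.

Question 2: Does that concern apply here?

It does not. Her fresh-frozen tissue was never embedded or dewaxed, and such sections work without wax.

Question 3: How should she proceed?

She should continue as planned, correcting each image with its diffuser reference and finding peaks roughly 180° apart. Each pair gives the orientation (φ₁ + φ₂)/2, modulo 180°.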